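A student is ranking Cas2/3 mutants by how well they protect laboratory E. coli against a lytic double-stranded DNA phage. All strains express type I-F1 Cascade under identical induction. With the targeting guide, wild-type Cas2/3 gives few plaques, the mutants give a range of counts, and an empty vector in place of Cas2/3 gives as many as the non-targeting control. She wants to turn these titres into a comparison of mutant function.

Rank the mutants by efficiency of plating, the targeting titre divided by the non-targeting titre. To form a plaque, a phage must survive both Cascade binding and Cas2/3 action. Efficiency is therefore B × D, where B is the fraction surviving Cascade alone and D is the further survival factor with Cas2/3. With M13, type I-F1 Cascade can make B so small that differences in D become invisible. Here the empty-vector strain is fully susceptible, so B is about one. Efficiency thus estimates D directly, and lower values indicate better Cas2/3 function in cells.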